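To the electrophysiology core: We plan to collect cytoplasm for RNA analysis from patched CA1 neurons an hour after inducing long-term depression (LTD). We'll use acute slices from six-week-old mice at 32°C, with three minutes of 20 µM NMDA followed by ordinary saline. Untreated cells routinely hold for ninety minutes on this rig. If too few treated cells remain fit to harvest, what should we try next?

Mechanical drift would be most people's first suspect, but your ninety-minute recordings argue against it.

Look instead at how the treatment ends, since nothing actively switches it off. Residual stimulant takes time to escape from tissue, and a response that amplifies its own trigger can persist on what is left.

In your slices, leftover NMDA probably keeps passing current because depolarization has removed the receptors' magnesium block. Patching more cells would fill your tubes, but the RNA might then represent only neurons that withstand the treatment.

Even your mild exposure can depolarize some young adult neurons beyond recovery if it is merely washed out, so we would change that step from the outset. Follow NMDA immediately with five minutes of the antagonist APV at 100 µM, from a primed line, then resume saline. Use artificial cerebrospinal fluid containing 1.3 mM magnesium and 1 mM ascorbate throughout, and give control cells the APV alone. LTD still develops, and resting potential should settle near baseline. If cells continue to stay depolarized, check when the APV actually reaches the chamber.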